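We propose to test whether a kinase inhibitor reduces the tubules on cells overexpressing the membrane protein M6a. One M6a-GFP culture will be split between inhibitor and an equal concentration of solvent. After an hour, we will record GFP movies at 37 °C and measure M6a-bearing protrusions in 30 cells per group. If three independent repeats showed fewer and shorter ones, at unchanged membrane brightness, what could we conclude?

A reviewer's first worry would be the solvent, but both groups receive the same amount.

I looked harder at the reliance on one signal, since a target that changes form can escape its detector and seem to disappear. Genome screens can miss the Yersinia enterocolitica gene ail in this way, probably because their reference version is too dissimilar. With M6a, the danger is that the dye DiI-C18 fills induced tubules poorly, so that they appear fewer and shorter, just the result contemplated here.

That error needs an added stain which fails to follow the protein. This proposal traces the protein's own tag in both groups, and the cells are alive, so fixation losses cannot arise either. The authors could conclude that the inhibitor reduces the number and length of M6a-bearing tubules. I recommend proceeding as written.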